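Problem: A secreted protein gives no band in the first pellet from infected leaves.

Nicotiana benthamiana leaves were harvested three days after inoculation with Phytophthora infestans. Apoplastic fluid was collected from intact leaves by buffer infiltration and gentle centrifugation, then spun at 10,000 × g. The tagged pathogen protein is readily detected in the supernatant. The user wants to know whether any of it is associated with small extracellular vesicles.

Likely cause: Small vesicles and soluble proteins both remain largely suspended at this speed, so the blank pellet is expected.

What to rule out: A slower pellet deserves priority when host endocytic compartments are being captured from homogenized leaves with clathrin or Ara6 bait. In that setting, most recoverable effector comes down at 30,000 × g, probably because plant clathrin persists on larger endosomal membranes. This sample was washed out of intact leaves, so those compartments stayed behind in the cells. The standard small-vesicle procedure is appropriate.

Action: Centrifuge the cleared fluid at 100,000 × g for about an hour at 4 °C. Wash the pellet in detergent-free buffer and sediment it again. Blot matched proportions of pellet and supernatant, and check the original fluid for an intracellular marker to confirm that few cells broke. If the protein sediments, test whether it floats with membranes in a density gradient, since aggregates also pellet. Use protease treatment with and without detergent before describing it as enclosed.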